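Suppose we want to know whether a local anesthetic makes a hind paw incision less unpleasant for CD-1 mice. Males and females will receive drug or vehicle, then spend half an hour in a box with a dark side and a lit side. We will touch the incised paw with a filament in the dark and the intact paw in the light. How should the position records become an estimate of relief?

Relief appears as reduced movement toward the light, so animals lacking that movement dilute a pooled effect. Nerve-injured C57BL/6J males show the rise, while females can show none. Check for that difference after incision too.

It follows that vehicle animals come first. Plot percent time in light in five-minute bins by sex, and subtract each mouse's first bin from its last. Attributing any rise to avoidance requires unstimulated injured controls. Where the mean shift's confidence interval lies above zero, compare drug and vehicle shifts. Elsewhere, report that sex's drug effect as inconclusive.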